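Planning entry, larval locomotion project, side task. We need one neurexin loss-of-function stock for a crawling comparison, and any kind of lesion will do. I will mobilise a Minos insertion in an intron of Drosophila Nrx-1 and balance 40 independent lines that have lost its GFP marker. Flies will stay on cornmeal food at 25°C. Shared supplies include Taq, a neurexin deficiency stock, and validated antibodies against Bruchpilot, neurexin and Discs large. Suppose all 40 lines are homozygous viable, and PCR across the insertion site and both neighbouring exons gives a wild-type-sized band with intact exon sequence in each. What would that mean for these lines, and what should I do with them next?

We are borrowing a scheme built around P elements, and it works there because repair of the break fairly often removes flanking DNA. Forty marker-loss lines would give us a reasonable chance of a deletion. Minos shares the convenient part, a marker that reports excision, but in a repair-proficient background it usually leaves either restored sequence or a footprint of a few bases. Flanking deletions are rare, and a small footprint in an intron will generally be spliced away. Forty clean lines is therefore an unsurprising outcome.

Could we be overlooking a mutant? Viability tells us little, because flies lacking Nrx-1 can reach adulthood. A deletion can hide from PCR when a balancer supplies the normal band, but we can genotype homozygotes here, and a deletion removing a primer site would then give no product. We have been assuming, though, that any damage must lie at the insertion site or in the adjacent exons. Those are the only places we have looked. The rest of this large gene, including intronic sequence that may control expression, is unread, and a band's size cannot reveal a tiny deletion.

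The usual account of Minos repair gives no warning of trouble farther away. It took an experiment to show that an excision line can lose the element completely, keep its exons and yet make no detectable protein. Evidence for this is sparse, so we cannot say how often it happens or be sure how it arises. Fortunately, we need not locate a lesion to recognise it. Our neurexin antibody tests the gene's output, which is what matters for the crawling comparison.

We should keep all forty and stain homozygous larvae from each for neurexin, with wild type in the same batch, since any could still be a loss-of-function line. Those lacking signal then go over the deficiency for a complementation test before we choose our stock.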